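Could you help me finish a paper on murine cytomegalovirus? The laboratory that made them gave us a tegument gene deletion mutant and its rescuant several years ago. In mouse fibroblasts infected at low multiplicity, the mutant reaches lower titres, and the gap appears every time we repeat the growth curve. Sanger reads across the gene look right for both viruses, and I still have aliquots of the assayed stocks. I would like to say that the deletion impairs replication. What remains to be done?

You need to establish that these viruses match outside that gene. Pairs from experienced laboratories can have the right target alleles and still differ by a dozen or more protein-altering mutations, through plaque picking, passage or mislabelling. How often is poorly known, and neither your Sanger reads nor more curves can settle your case.

1. Sequence whole genomes from the assayed aliquots without further passage, adding the parent if you can get it. This step matters most.
2. Align everything to one reference. Check substitutions, indels, large deletions, foreign sequence and the edit's boundaries, and list unresolved repeats.
3. Record each variant's coding effect and its frequency, which is supporting reads divided by total reads at that site. Intermediate values suggest a mixture.
4. Check that the stocks share essentially all near-fixed variants outside the repair.

If only the deletion separates them, make your claim, allowing for effects on neighbouring genes. If they differ elsewhere, remake the pair from one clone, resequence and repeat the curves. Meanwhile, report the titre difference, stating that only the target was verified and other mutations have not been excluded.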